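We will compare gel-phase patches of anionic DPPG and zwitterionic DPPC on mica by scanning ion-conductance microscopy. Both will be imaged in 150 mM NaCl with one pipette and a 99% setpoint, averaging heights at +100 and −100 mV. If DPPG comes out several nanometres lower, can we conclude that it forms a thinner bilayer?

Variation between pipettes is excluded, since you use only one. However, your groups differ in a second quantity that enters the measurement, and that alone can produce a ranking. Information scores for excitatory links between neurons suffer similarly: they also reward a spike that predicts silence, promoting unconnected pairs.

For you, charge sets the pipette's clearance. Even with equal thicknesses, expect DPPC to average several nanometres taller, so the conclusion would not follow.

Clearance is highest near zero charge and drops in both directions, which is why averaging polarities leaves the artifact. Use Δh = h(−100) − h(+100) to compare charge: at your settings, with an inner radius of 10–50 nm, each nanometre means about 5.8 mC/m² relative to mica. To compare thickness, measure steps between stacked bilayers of each lipid, or use atomic force microscopy at about 100 pN.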